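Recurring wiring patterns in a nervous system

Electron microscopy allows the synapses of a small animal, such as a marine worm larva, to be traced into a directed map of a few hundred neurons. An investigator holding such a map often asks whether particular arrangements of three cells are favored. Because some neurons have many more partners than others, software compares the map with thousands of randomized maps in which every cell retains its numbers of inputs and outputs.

Randomized maps are usually produced in series, each by exchanging the endpoints of connections in the one before. The series, called a chain, may remain among similar maps for long stretches. Its spread then tends to be too small, and its mean may be off in either direction. Accepting one run is therefore unsafe, even with 10,000 maps.

Begin by fixing the statistic. Many programs use concentration, the count of an arrangement divided by the count of all connected three-cell subgraphs. Since randomization also moves the denominator, count and concentration can support opposite conclusions. Select one in advance, obtain both if possible, and describe raised concentration as a larger share of subgraphs.

The most important step is to reproduce the null distribution. Run a minimum of four chains from different seeds, retain the counts for every map, and compare histograms, means, standard deviations and significance calls. For N maps, the effective sample size is about N/(1 + 2Σρ), where ρ is the autocorrelation at each lag, although this figure can miss a trapped chain. When chains disagree, perform more exchanges before sampling and between samples. Randomly pairing connection stubs and rejecting every invalid map outright avoids chains altogether, but is usually too slow. Disagreement that cannot be removed must be reported as unresolved significance.

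Next, count the b maps that meet or surpass the observed value and compute p = (b + 1)/(N + 1). Probabilities converted from z-scores are unreliable because the distribution may be lopsided or have several peaks. Resolution ends near the reciprocal of the effective sample size.

Divide the significance threshold by the number of arrangements tested, and correlate their counts across maps, as tightly linked arrangements may reflect one feature.

Finally, report the statistic, sampler settings, fold enrichment, empirical p-value and range among chains. The prevalence of these failures is not established, so each network needs its own check, and even agreeing chains do not guarantee uniform sampling.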